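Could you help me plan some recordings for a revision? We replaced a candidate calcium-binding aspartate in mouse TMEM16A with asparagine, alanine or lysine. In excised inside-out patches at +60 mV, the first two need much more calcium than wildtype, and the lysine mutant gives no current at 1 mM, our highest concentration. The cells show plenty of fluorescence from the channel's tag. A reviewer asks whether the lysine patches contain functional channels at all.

The natural first move is to raise calcium to 10 mM and then try strontium. Extending the calcium curve is worthwhile, but a blank trace would not answer your reviewer. A charge reversal can leave working channels unresponsive to both ions, since both favor the oxygen ligands you have disturbed.

Build the control around cadmium. It is roughly three orders of magnitude less potent than calcium on wildtype, but that ranking does not carry over to site mutants. Its potency changes comparatively little, so it can open channels that the other two cannot. Your existing constructs will do, because no cysteine substitution is necessary.

1. Prepare 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2. Keep all chelators out, and collect the solution as toxic waste. Do not settle for 100 µM, which hardly opens even wildtype.
2. Titrate wildtype and the lysine mutant from 10 µM to 10 mM at +60 mV. Fit I = Imax/[1 + (EC50/c)^h], with c the concentration and h the Hill coefficient. If the curve is still climbing, give the EC50 as a lower bound.
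3. On every experimental patch, complete the calcium series before switching to 10 mM cadmium. Work briskly to limit rundown.
4. Wash the cadmium off and verify recovery of the baseline. Run untransfected patches through the same sequence.
5. If the lysine mutant responds to cadmium alone, tell the reviewer that it reaches the membrane and opens, but that calcium activation is defective. Do not claim full activation or an intact site. Failure with both ions settles nothing.
6. To support your proposed role for the aspartate, compare all three substitutions with calcium, strontium and cadmium. Shifts that differ between ions, together with a severe lysine effect, would favor direct coordination without proving it.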